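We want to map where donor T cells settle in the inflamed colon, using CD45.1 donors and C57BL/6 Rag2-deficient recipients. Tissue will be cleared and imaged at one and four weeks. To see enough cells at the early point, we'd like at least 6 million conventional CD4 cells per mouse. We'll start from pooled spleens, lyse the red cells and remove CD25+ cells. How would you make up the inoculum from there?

Whenever you reach a target for one cell type by taking more of a crude suspension, you raise all its neighbours too. The percentages look reassuringly familiar, yet populations that support each other may now be numerous enough to produce an outcome that never appears at the usual scale.

Reaching your target would take around 40 million depleted splenocytes, twice the usual disease-inducing dose. Those would include plenty of B cells, plus Foxp3+ cells with no CD25 for your reagent to catch. Combined with 6 million conventional CD4 cells, they rebuild a protective regulatory compartment. You could produce a careful map of a healthy colon and take it for a map of disease.

Add a CD4 purification, because that many T cells given as whole depleted spleen can fail to cause colitis. Purified CD4 cells remain pathogenic at 6–10 million, as converted regulatory cells need B cells in order to accumulate. Stain the product for CD4, CD25, Foxp3 and a B cell marker, confirm that the B cells are gone, and use the viable count to deliver 6 million CD4+CD25− cells. Try it first beside the established 20 million splenocytes, and keep a segment of each four-week colon for ordinary histology.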